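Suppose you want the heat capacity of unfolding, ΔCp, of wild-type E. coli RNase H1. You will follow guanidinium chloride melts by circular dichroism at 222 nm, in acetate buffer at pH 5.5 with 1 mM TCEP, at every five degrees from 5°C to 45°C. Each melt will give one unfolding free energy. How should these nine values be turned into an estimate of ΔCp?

Estimate ΔCp from the seven values at 15°C and above. A normal stability curve falls away on the cold side of its maximum, but the apparent ΔG of this protein levels off below 15°C. Because ΔCp is read from curvature, fitting all nine values flattens the curve and lowers the estimate.

The plateau depends on one cysteine, C63, and occurs even with TCEP present. Variants lacking that residue behave normally, so their curves cannot justify a full-range fit of the wild type.

Begin by measuring the wild type itself at every planned temperature, with replicates at 5°C and 10°C. Fit each melt to a two-state model with folded and unfolded baselines, using ΔG(D) = ΔG(water) − m[D], where [D] is the denaturant concentration. Plot ΔG(water) against temperature.

Next, fit the values from 15°C to 45°C to the Gibbs-Helmholtz equation:

ΔG(T) = ΔHm(1 − T/Tm) − ΔCp[(Tm − T) + T ln(T/Tm)]

Temperatures are in kelvin, Tm is the melting temperature, and ΔHm is the unfolding enthalpy at Tm. Extend the fitted curve and its prediction interval to 5°C. A plateau appears as cold values lying consistently above that interval. Flatness at the maximum itself is normal, and those points stay in when their residuals show no trend.

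Finally, repeat the fit with all nine values, keeping the same weighting. The 15°C cutoff has been used in practice, although its accuracy has not been tested against that of a full-range fit. It also leaves fewer points to define the curvature, so readers need to see how much the choice matters.

Report the warm-range ΔCp and its uncertainty as your result, list the two cold values separately, and state how far ΔCp moves when they are included.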